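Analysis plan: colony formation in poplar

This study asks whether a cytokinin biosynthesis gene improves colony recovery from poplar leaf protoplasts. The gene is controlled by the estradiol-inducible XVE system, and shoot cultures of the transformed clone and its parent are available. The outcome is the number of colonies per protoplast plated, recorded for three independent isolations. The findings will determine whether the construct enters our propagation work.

The primary contrasts will be transformed clone versus identically treated parent in each condition: untreated, vehicle, and every estradiol dose. Additions will be made either at plating or just before first division, which may be more effective. We will fit efficiency to genotype, treatment and their interaction, with isolation as a block, and report each contrast with Holm correction.

Induced versus vehicle will be secondary, because leaky expression may already supply enough cytokinin to improve recovery. Both that comparison and the interaction test alone would cancel a benefit present without inducer.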